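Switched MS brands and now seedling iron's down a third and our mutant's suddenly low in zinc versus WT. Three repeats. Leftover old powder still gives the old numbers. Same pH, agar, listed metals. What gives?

My best bet is a difference in chelators, particularly citrate. It isn't in standard MS, but a premix can contain it, and it can lower seedling iron and expose a mutant's zinc defect at identical metal totals. How widely this applies is uncertain, so test EDTA too. Some brands use preformed FeNaEDTA, others ferrous sulfate plus sodium EDTA. Spare EDTA, whether supplied in excess or left behind when iron precipitates, binds zinc. Less likely, the new lot is degraded or off specification.

Ask both suppliers for the full composition, including chelators and stabilisers. Calculate the molar EDTA to iron ratios, checking hydration states. The usual 37.3 mg/L of disodium EDTA is 100 µM as the dihydrate but 111 µM if anhydrous, which matters against 30 µM zinc.

Then grow both genotypes together on these at matched pH, halving the additions for half MS:

1. Use each powder unchanged as a control.
2. Add 50 and 100 µM citrate to the old medium, and separately 10 and 30 µM EDTA. Reproducing the effect implicates chelation.
3. Add 15 µM zinc sulfate to the new medium. Rescue points to limited available zinc.

Meanwhile, run ICP on both liquid media after autoclaving, filtered and unfiltered. It won't reveal citrate, but iron lost on filtering indicates precipitation, while wrong totals justify a replacement lot.

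For metal comparisons, make your baseline from individual salts and add citrate as a separate treatment. Otherwise, buy one lot of the old brand, or use iron-free, chelator-free salts and add filter-sterilised FeNaEDTA after autoclaving. Save your remaining old powder as a reference, and follow up the mutant, because you may have found a real conditional zinc phenotype.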